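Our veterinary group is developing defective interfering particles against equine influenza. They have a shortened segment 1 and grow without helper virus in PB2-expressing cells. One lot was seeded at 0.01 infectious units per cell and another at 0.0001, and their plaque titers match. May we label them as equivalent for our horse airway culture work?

Do not label them yet. Because the cells furnish PB2, particles lacking the shortened segment should still form plaques. Sparse seeding probably lets them accumulate, which can cost over tenfold in suppression. Using replicate junction-specific RT-qPCR, divide each lot's interfering RNA copies by the mean of segments 5 and 8. A lower ratio with agreeing references suggests segment loss. Then compare suppression in non-complementing cells at a challenge multiplicity of 0.01, counting plaques on non-complementing cells. Let that result decide, especially since evidence for this effect comes from a different construct.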